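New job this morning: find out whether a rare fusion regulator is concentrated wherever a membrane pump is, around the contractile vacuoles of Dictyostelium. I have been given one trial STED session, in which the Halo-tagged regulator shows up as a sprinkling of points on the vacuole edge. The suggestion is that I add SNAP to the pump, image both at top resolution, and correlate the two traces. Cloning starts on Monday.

I would be correlating against luck. With so few regulator molecules, patchy labelling and scant photons decide where STED points appear, shrinking r even though the location is right. I will order Halo on the pump instead, as it tends to label better than SNAP, and use STED there to draw the contour. The regulator will be a GFP fusion, captured confocally first. After aligning channels, I can correlate along that contour, at confocal resolution only. GFP's advantage here is unproven, so I will check repeatability in my faintest cells.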